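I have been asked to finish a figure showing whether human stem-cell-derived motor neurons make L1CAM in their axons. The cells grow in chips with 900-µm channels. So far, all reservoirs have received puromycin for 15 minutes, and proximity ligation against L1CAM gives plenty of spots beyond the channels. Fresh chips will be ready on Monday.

Those spots could have come from cell bodies, since fast transport can manage the required 1 µm/s. On Monday I will restrict puromycin to axons, keep that side at lower volume, fix straight away and verify that somata stay blank. Sister chips get the mirror-image treatment, so I can see how much axonal signal somatic labelling produces. Axons given inhibitor before puromycin will set the baseline. I can argue for local synthesis if axon-only labelling beats that baseline with unlabelled somata, especially if it also beats the crossover signal.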